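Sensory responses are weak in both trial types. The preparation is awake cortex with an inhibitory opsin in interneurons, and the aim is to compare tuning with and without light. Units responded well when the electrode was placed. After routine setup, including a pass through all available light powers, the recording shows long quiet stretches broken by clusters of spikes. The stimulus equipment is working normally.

Suspect the power test. Excessive loss of inhibition can abolish responses and leave cortex persistently bursty, even between illuminations. Treat any null as unresolved, and do not add power.

In an unexposed animal, measure baseline activity and evoked responses first. Raise brief pulses from dim, stopping at the first clear gain in spontaneous firing, which indicates suppression better than brightness does. Confirm that light-off rates, burstiness, and responses survive both calibration and the session. Evidence for this failure is unquantified and mixed across labs, so also check for bleeding, drilling heat, and penetration damage.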